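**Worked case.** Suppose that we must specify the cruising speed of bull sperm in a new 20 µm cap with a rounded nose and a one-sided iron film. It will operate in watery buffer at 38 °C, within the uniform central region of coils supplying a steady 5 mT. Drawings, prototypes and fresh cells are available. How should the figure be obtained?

Magnetic pulling comes to mind first, but a uniform field exerts no net pull on the cap. It does exert torque, which means that a deformable engine will be working against a new constraint. Such engines can change their action under constraint, with consequences as large as those of drag.

The engine here is the flagellum, and the constraint is resistance to head yaw. Leaving it out could put the specification about 40% too low.

For caps of this kind, guidance can give approximately 1.6 times the unguided speed with no rise in beat frequency, probably by altering the waveform. We therefore measure the prototypes at both zero and 5 mT, taking three seconds of video at about 500 frames per second. We smooth positions over 0.1 seconds, and switch the field during one track to see whether the gain reverses. We then quote the field-on speed, together with the field strength.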